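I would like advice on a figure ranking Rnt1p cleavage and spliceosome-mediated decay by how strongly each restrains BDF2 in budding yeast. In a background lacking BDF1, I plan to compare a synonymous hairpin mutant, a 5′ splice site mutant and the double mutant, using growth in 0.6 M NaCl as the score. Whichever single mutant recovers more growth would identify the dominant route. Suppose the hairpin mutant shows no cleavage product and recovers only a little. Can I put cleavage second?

Change the strain that represents cleavage before you rank anything. The synonymous BDF2 edit creates a 3′ splice site that the cell uses, and it rescues less in your medium than an in-frame deletion of four codons at the hairpin tip. It probably feeds extra transcripts into the very route you are comparing it with, so your figure could undervalue cleavage. The deletion might also owe some of its advantage to altered protein stability or activity.

Grow the unedited parent, the four-codon deletion and the 5′ splice site mutant side by side, all lacking BDF1, and score each mutant's gain over the parent. Your double mutant rescues about as well as the deletion, but it blocks both routes and cannot stand for cleavage alone.

Label the ranking with its growth condition. In this background, growth in 1.2 M NaCl needs both routes blocked, whereas disabling the 5′ splice site worsens growth in hydroxyurea. For your 0.6 M figure, take the cleavage score from the deletion.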